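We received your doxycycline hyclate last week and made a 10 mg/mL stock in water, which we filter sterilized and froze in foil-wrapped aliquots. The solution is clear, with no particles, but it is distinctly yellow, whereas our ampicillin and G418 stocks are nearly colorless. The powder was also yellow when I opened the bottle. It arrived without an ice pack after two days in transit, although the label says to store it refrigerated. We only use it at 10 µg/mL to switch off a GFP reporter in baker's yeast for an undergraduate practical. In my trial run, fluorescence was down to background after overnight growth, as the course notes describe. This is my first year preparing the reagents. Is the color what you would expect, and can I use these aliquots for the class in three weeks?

Yes, that color is exactly what you should expect, and the aliquots will be fine for your class in three weeks. Doxycycline hyclate is a yellow powder and gives a clear yellow solution at 10 mg/mL, whereas ampicillin and G418 are normally almost colorless. Refrigeration is for long-term storage, so two days at ambient temperature will not have harmed the dry powder. Your trial run also confirms that the stock works.

For the practical:

1. Keep the aliquots at -20 °C in their foil, and store the powder tightly closed in the fridge. Let the bottle reach room temperature before opening it to avoid condensation.
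2. Thaw a fresh aliquot on the day, mix it well and discard any leftovers.
3. Dilute it 1:1,000, or 10 µL per 10 mL of medium, shortly before use. For plates, cool the agar to about 50 °C first, then store them cold and dark.
4. Include a culture without doxycycline for comparison, and keep the same starting density and overnight incubation as in your trial, since existing GFP has to be diluted out as the cells divide.

You would only need to replace an aliquot if it turned brown or stayed cloudy after thawing and mixing.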